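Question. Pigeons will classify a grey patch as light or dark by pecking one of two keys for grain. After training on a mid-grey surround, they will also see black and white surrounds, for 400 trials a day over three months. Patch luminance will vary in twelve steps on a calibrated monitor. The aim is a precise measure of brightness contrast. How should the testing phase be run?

Model answer. Someone must define a correct response where appearance and reality disagree, and the subject will have a long time to learn that definition. Whenever honest reports are penalised more in one direction than the other, learners tend to develop an opposing response bias.

A black surround makes a patch look lighter. If grain follows luminance, the birds lose it mainly by pecking "light" there, and gain by favouring "dark". Feeding the most ambiguous patches randomly, always or never leaves lopsided errors on their neighbours. Contrast would probably be underestimated, although the rate of decline in pigeons can't be inferred from monkeys.

Grain should therefore follow each bird's estimated perceptual boundary. Keep mid-grey trials interleaved, and define their perceptual shift as zero. Fit all surrounds jointly, allowing separate shifts for black and white and one common key preference. Begin with informative priors from brief probes in other birds, and update after every trial. Reward "light" above the trained boundary minus that surround's estimated shift toward lighter appearance, and "dark" below it, omitting the key preference. Because the species is new to the method, test the code on simulated learners first, then regress daily shifts on session number, treating a slide toward zero as a sign of compensation.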